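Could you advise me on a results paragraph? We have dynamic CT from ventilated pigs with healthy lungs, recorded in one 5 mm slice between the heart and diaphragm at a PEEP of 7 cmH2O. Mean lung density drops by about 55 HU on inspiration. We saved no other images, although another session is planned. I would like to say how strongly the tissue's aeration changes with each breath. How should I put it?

Images like yours come from a stationary plane through which lung slides caudally on every inspiration. Your inspiratory frame thus includes tissue that began a few millimetres nearer the hila. Although one might expect more air there, in pigs it tends to be denser, by something like 3 HU/mm. Its arrival offsets part of the drop, so plain subtraction understates what the original tissue did.

For now, write: "Density fell by about 55 HU in a fixed plane, which is probably a conservative estimate of the tissue change." The hidden portion may be around 10 HU, but don't add that to your result. The correction lacks direct validation, and other groups' findings are inconsistent.

Use the next session to check. Record three neighbouring slices at once during ventilation, mask large vessels and bronchi consistently, and fit inspiratory density against position for the cranial gradient g. Obtain caudal displacement d by deformably registering expiratory to inspiratory volumes. Then subtract g × d from the signed change, and see whether tracked tissue in those volumes supports the adjustment.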